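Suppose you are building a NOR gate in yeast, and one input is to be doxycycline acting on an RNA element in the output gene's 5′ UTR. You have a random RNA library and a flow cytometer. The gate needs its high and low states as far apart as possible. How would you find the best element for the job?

Start with Capture-SELEX, where a docking sequence holds each RNA on a bead-bound oligonucleotide until ligand releases it. It gives switching clones far more often than column SELEX does.

So why not stop there? Because there is a doxycycline library in which capture gives you roughly threefold switches in yeast, while a roughly sevenfold one stays rare. That aptamer turns up in a late column pool that looks almost dead. It hybridises poorly to the capture oligonucleotide, which is probably why capture misses it.

Test your beads first. Label a known aptamer whose docking sequence is paired within its own fold, and an RNA that captures well. Load equal amounts onto separate portions of beads and compare what stays. Much worse loading of the folded one reveals a blind spot, though it cannot tell you whether anything good is hiding there.

To search that blind spot, run ten rounds on immobilised doxycycline alongside seven capture rounds. Start the column with 1.2×10^16 molecules, about 2,000 times the capture input. Each round, pre-clear on blank resin, wash with 12 to 18 column volumes, and elute with 500 µM doxycycline, dropping to 50 µM in round ten. In three later rounds, counter-select with 500 µM kanamycin A before eluting. Whether this beats spending the same RNA and labour on capture is an open question.

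Presort the yeast for expression without drug. Then assay about 100 clones each from column rounds 6, 8 and 10 and capture rounds 5 and 7. Do measure them individually, because one excellent clone barely moves a pool's average. Finally, vary the length and stability of your winner's closing stem, watching drug-free expression, which a long, perfectly paired stem can lower.

For our gate, then, normal loading means more RNA and screening for capture. Poor loading means we add the column.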